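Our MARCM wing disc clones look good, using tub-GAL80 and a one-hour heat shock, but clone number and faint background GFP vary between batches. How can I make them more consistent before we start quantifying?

Tighten larval staging and the heat shock first, since clone number depends on how many cells are dividing and how warm they get. Collect eggs for four hours, keep about 50 larvae per vial, and shock at a fixed age, such as 48 hours after laying. Use a 37°C circulating water bath with the vials submerged to the plug, then dissect after a fixed interval, say 72 hours at 25°C.

Faint, even GFP usually means slightly incomplete GAL80 repression or imaging variation, so keep rearing temperature, staining and microscope settings constant. Include unshocked siblings in every batch. Discrete clones in those indicate leaky hs-FLP, while haze that also appears in discs without GFP is autofluorescence or antibody background.

Process controls and mutants together, and include batch in your analysis.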